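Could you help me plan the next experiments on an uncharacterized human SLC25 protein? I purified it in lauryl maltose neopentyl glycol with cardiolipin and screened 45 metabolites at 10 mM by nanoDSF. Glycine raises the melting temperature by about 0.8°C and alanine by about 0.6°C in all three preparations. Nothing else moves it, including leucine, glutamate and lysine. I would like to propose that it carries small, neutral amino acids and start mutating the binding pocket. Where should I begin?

Glycine and alanine can raise the melting temperature of a detergent-purified mitochondrial carrier by roughly 0.5–1°C at only 10 mM, even when it transports something quite different. Both of your shifts fall in that range. Your repeats establish that they are real, but a nonspecific effect repeats too, and two similar molecules may share it. The inactive metabolites do not resolve this, because general stabilizers can lead any library that lacks the true substrate.

Before making mutants, find out whether other carriers respond in the same way.

1. Purify several family members whose known substrates are unrelated to your hits. The phosphate, ADP/ATP, dicarboxylate and oxoglutarate carriers would serve well. This is the most valuable use of your time.
2. Run your protein and each of these with no addition, with glycine at 10 and 50 mM, and with alanine at 10 and 50 mM. Keep the buffer, detergent and cardiolipin the same wherever possible.
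3. For every protein, calculate ΔTm = Tm(with compound) − Tm(without compound) from its own baseline. Take the uncertainty from independent preparations.
4. Compare the proteins at each concentration, without imposing a fixed cutoff. Pursue a compound that stabilizes yours while the rest stay within error, or that shifts yours far more. Similar shifts across carriers are probably nonspecific. A bigger response at 50 mM is insufficient, since general stabilization can also rise with dose.
5. Test surviving candidates for uptake into liposomes, because even a selective shift only supports binding. If reconstitution fails, look for genetic or metabolomic support.

For now, describe the shifts as compatible with nonspecific stabilization, say that no convincing candidate has emerged, and expand the library. Leave out the proposed amino acid preference.

This effect is documented for only a few carriers, and its mechanism is unknown, so your comparison will also show its size in your detergent. Some carriers do transport these amino acids, and direct uptake data would take precedence.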